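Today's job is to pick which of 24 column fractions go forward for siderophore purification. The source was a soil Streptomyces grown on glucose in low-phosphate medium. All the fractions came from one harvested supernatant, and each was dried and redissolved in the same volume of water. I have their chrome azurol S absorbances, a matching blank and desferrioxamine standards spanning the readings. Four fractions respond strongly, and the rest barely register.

A quick ranking from one medium can discard good strains, because the carbon source or a phosphate shortage may suppress their production. That risk arises when I compare what different organisms can make. These fractions all share one harvest, so the medium only determined what went onto the column. Extra cultures would not help me locate it. I will calculate (blank − sample)/blank at 630 nm, convert to desferrioxamine equivalents with the standards, and take the four active fractions forward as usual.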